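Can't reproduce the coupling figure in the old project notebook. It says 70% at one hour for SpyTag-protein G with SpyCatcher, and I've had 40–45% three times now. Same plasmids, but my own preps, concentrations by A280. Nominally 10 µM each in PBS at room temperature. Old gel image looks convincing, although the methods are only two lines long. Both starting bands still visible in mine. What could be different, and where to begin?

My best bet is that part of one prep is unreactive, perhaps through a clipped SpyTag or misfolded SpyCatcher. At 10 µM, coupling should be largely finished within an hour, and an A280 error alone would exhaust one partner rather than leave both.

Start with three reactions (1:1 and a threefold excess of each partner), sampled at one hour and overnight, running each gel straight after boiling. Whichever protein persists when its partner is in excess is the suspect. Check the tagged protein by intact mass and remake it with protease inhibitors, or repurify SpyCatcher by size exclusion.

If 1:1 catches up overnight, it's just slow, so recheck extinction coefficients, A260 for nucleic acid, and pH. Also requantify the old gel your way, since product over total lane intensity and loss of one partner can give different percentages.

Check that gel's date too. Coupling may continue in stored, boiled samples, so if they waited, treat 70% as an upper bound. To test this, store half of a boiled one-hour sample and see whether it gains product.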